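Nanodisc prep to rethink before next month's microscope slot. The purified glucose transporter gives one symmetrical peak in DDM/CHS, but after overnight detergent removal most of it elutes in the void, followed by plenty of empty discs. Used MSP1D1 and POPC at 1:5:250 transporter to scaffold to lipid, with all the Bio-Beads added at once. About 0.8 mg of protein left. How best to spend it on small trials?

My best bet is that the transporter aggregates during rapid detergent removal, before it can enter a disc. The empty discs suggest that the scaffold and lipid assemble properly. A tight disc or unsuitable lipid comes next.

I'd spend about 200 µg on five 40 µg trials, keeping volume and protein concentration constant:

- Repeat the original condition as your comparator.
- Keep 1:5:250, but add the beads in three or four portions an hour or so apart at 4°C, then leave overnight.
- Use staged beads with MSP1E3D1 at about 1:5:500, giving the transporter more room.
- Use staged beads at 1:10:550 with MSP1D1, reducing encounters between transporters.
- Use staged beads at 1:5:250 with about 20% POPG or POPS, since anionic lipids can stabilize glucose transporters.

Spin the protein first, ensure the cholate-solubilized lipid is clear, and preincubate each mixture for an hour. Use roughly 0.5 g of damp beads per mL in total.

Compare by analytical SEC with tryptophan fluorescence, confirming that transporter and scaffold coelute by SDS-PAGE. Also hold a little protein overnight without beads, in the same detergent mixture. If that aggregates, suspect cholate and dissolve the lipid in DDM instead.

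Scale up the winner with about 500 µg. If nothing works, try saposin particles or screen grids after exchange into GDN or LMNG/CHS.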